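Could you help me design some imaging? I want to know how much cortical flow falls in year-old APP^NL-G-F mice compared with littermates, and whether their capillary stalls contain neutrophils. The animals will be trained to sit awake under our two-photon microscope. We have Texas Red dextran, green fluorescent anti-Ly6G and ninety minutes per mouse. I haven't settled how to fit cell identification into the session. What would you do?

Anaesthetic effects on flow are the usual headache, but your mice will be awake. Think instead about the fact that identifying these cells means attaching something to them while they are causing the problem you want to measure. A living target may respond to being tagged, however healthy it looks. Fly anatomists meet this when a genetic labelling line apparently stunts the neurons it reveals, giving bright, repeatable pictures of shortened branches.

Your tag would sit on neutrophils, and if it helped them slip through capillaries, the animals with most stalls would gain most. You would underestimate the deficit despite injecting everyone alike.

Anti-Ly6G can do this at just 0.1 mg/kg, too little to deplete the cells. Flow can rise in amyloid mice with no detectable change in wild-types, probably because neutrophils grip the vessel wall less firmly. So begin with dextran alone, recording flow and counting stalls as motionless dark gaps. Those are your baseline figures. Give 0.1 mg/kg antibody last to identify cells, remembering that stalls may now be fewer and briefer. Not every lab finds the same thing, so check by following the same vessels to the session's end in both genotypes, with some mice given isotype antibody to reveal drift.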